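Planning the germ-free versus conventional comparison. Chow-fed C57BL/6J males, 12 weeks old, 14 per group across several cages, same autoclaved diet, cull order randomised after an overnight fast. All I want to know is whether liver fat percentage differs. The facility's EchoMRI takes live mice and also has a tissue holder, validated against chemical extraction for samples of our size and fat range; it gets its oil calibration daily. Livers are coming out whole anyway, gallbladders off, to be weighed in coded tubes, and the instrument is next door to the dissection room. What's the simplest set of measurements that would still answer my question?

I could scan the mice alive, but that gives me whole-body fat, with no way to assign any of it to the liver. Germ-free animals also carry a greatly enlarged, fluid-filled caecum, which distorts anything expressed per body weight. Putting the excised liver in the tissue holder avoids both problems, and the weight I'm already recording supplies the denominator.

The overnight fast does more than standardise feeding, since it sends fatty acids from adipose tissue into the liver and raises its triglyceride. My groups may respond differently, so what I'm comparing is fasted liver fat. That is still a legitimate answer to my question, and randomising the cull spreads the extra hours of fasting across both groups. Autoclaving alters vitamins and protein quality as well as sterilising the chow, but everyone eats the same diet, so I haven't introduced a second variable there.

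Would I need a triglyceride assay or histology to believe the reading? Small, lean samples are where I'd doubt magnetic resonance most, and chow-fed livers weigh only about a gram. But this holder has been validated against extraction at my sample size and fat range, and it is calibrated daily. Extraction would repeat that work, while sections would show a distribution I haven't asked about. Germ-free gallbladders can be distended, but they're coming off, so stored bile won't pad the weights.

Excision also starts the tissue cooling and drying, which can shift the signal and the mass. With the instrument next door, each liver can go straight from balance to holder, and the random order and coded tubes keep small handling differences from favouring either group.

I'll take two measurements per mouse, the fresh liver's wet weight and its fat mass in the tissue holder, and compare the resulting percentages across the 14 per group, allowing for cage in the analysis. I'm confident that is enough to detect a sizeable difference, and I won't add any other assay.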